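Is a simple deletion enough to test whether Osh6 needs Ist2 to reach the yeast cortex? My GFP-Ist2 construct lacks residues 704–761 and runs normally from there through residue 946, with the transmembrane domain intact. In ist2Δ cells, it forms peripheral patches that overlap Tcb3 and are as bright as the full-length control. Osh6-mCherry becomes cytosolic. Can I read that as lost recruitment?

Yes. Ist2 deletions become hard to interpret when they remove an anchor, because the long disordered tail is left free and the protein can mislocalize and apparently aggregate. Yours retains both the transmembrane domain and the plasma-membrane-binding end, and it reaches contacts at normal brightness. Go ahead and compare cortical-to-cytosolic Osh6 fluorescence with the full-length control, and attribute the drop to removal of the binding region. Labs have had mixed results with altered tethers, so confirm the same pattern in a few independent transformants as you collect the data.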